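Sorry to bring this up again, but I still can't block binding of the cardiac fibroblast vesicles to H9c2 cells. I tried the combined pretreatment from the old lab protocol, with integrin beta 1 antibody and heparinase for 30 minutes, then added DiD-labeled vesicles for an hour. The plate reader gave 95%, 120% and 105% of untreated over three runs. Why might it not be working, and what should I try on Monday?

Your two treatments may be canceling out. Heparan sulfate can hinder fibroblast vesicle attachment, so heparinase could raise binding while the antibody lowers it. In other systems it helps attachment, so check the direction in H9c2 cells.

Nonspecific DiD signal could also hide a block. DiD forms aggregates, and a plate reader counts material stuck to plastic. At 37 °C, uptake and heparan sulfate recovery could mask it too.

On Monday, compare untreated, antibody alone, heparinase alone and both, leaving detector room for a severalfold rise. Bind at 4 °C, using your usual vesicle dose and a quarter of it, with antibody present throughout. Include cell-free wells and an identically processed dye-only control. Bright dye-only wells call for size exclusion cleanup, while bright cell-free wells call for BSA blocking or flow cytometry. If heparinase raises binding, drop it from the pretreatment.

Check beforehand that the antibody blocks rat beta 1, since H9c2 cells are rat. Also try heparin at 10 to 100 µg/mL, but verify digestion by 10E4 staining, since heparin can block even where heparan sulfate is a barrier. If controls are clean and validated blockers fail, test phosphatidylserine with annexin V.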